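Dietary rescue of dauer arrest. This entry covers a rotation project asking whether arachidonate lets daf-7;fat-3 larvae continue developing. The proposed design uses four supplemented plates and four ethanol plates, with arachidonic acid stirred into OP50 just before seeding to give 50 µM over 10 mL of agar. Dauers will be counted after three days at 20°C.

The listed reagent is the free acid, which gives no detectable rescue under these conditions.

1. Substitute methyl arachidonate, because it does reduce dauer formation at 50 µM.
2. Add 5 µL of 100 mM ethanol stock to each plate's bacteria immediately before seeding, to supply 0.5 µmol.
3. Give controls 5 µL of ethanol, so that only the lipid differs.
4. Keep the report to what you counted, as crediting better absorption would turn a guess into a finding. If dauers decline, write that dietary methyl arachidonate reduced dauer formation.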